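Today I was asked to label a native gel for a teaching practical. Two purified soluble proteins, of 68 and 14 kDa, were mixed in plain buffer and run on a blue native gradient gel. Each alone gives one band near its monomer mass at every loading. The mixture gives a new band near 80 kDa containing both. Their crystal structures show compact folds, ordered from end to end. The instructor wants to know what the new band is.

I should label it as the probable 1:1 complex, using the ordinary mass sum. Adding 68 and 14 gives 82 kDa, which fits a band that contains both proteins and appears only on mixing.

I would distrust that arithmetic if the small partner were disordered. A protein like SDHAF4 can lift its complexes well above their masses and place its own oligomers in an unrelated band. Assignment then needs purified candidate complexes and individual components as migration standards. Membrane proteins would also make me pause, because I would need to match detergent and lipid, or spike the extract, before dismissing anything.

Here both partners are fully folded and soluble, and there is no detergent or lipid. Each already runs as expected alone, with no ladder. Nothing calls for further standards, so I will write the legend as “heterodimer, approximately 80 kDa, inferred from migration and composition.”

Apparent masses do vary between labs and gel systems, so the handout will tell students to check the positions against their own single-protein lanes.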